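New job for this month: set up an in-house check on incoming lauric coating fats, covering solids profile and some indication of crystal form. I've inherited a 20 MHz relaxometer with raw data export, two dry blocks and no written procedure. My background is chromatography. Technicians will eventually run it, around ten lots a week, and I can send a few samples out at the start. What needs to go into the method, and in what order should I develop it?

Develop solid fat content (SFC) first as your acceptance test, then add crystal form as an indicator validated against X-ray diffraction (XRD). Base it on the direct method in ISO 8292-1 or AOCS Cd 16b-93, using the non-stabilising procedure, since lauric fats don't need cocoa butter tempering.

Start with the equipment. Check the instrument daily with commercial standards near 0, 30 and 70% solids, and check the blocks with a thermometer in a tube of oil. You need to hold 0 °C, so use an ice bath if they only heat.

Next, fix the thermal history, which matters as much as sample preparation does in chromatography. Melt and mix the fat at 80 to 100 °C and fill 10 mm tubes to about 4 cm. Hold for 15 minutes at 60 °C, 60 minutes at 0 °C, then 30 minutes at the measuring temperature. Use separate duplicate tubes for 10, 20, 25, 30, 35 and 40 °C, staggering their starts and batching the week's lots. Running one tube up through every temperature saves tubes, but can give different values, so match your supplier's procedure.

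Then establish precision with one fat on five days, aiming for duplicates within about one point. Keep plenty of that fat as a charted control, and send three lots out for comparative SFC.

For crystal form, export the free induction decay after a fixed treatment, such as 24 hours at 20 °C, and fit a damped sinc, S·exp[−½(t/T)²]·sin(At)/(At), for the solid plus a slow liquid decay. Track the second moment, 1/T² + A²/3, which is roughly 0.007 µs⁻² for α and 0.015 for β′ or β in cocoa butter, but needs confirming for your fats. Avoid fitting one function per form, because the α term can absorb other solid signal and report α that isn't there. If you need fractions, add a CPMG echo train and fit a restricted range of decays for each phase, treating the result as semi-quantitative.

Lauric fats are normally β′, and these fits can flag α but should not be relied on to separate β′ from β. Send typical and aged or bloomed samples for XRD, shipped cool. Test unmelted portions too if the delivered form matters, because melting erases it. If the fits don't separate them, outsource XRD for suspect lots.

Finally, set limits from 20 to 30 good lots, and have a technician trial the written procedure unaided.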